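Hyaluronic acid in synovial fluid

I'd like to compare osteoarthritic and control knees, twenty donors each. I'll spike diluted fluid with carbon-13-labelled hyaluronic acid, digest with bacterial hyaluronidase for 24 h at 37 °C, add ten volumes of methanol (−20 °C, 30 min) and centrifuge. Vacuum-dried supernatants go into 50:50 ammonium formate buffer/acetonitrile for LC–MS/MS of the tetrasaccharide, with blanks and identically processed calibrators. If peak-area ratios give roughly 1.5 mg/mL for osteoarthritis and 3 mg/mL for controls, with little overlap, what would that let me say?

The natural reading is that osteoarthritic fluid has about half the hyaluronic acid concentration of control fluid.

Some tetrasaccharide could be lost with the protein pellet or during drying and redissolving, perhaps more in protein-rich samples. However, your labelled polymer goes in before digestion, so it yields chemically equivalent fragments that suffer the same fractional losses. Losing half would halve both peaks and leave their ratio unchanged. The calibrators undergo the same processing too.

The reading therefore holds. You can say that synovial hyaluronic acid concentration is about 50% lower in these osteoarthritic knees, at roughly 1.5 versus 3 mg/mL, with little overlap between groups.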